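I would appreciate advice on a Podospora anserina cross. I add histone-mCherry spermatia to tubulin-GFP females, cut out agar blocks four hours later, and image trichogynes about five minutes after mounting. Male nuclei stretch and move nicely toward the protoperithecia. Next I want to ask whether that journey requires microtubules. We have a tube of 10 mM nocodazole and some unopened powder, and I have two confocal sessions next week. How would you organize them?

Spend the first session finding the dose that clears trichogyne microtubules within your five minutes, and expect it to be about 350 µM. Try 30, 45, 90, 175 and 350 µM, then keep the lowest that works. Use trichogynes, whose bundles are thicker than those of vegetative hyphae. Bundles can remain even at 175 µM, so the familiar yeast dose of 50 µM could leave tracks and make migration appear independent of them. Support for these numbers is narrow and other labs' experience is mixed, so trust your GFP channel.

Open the powder, because your existing stock would bring 3.5% DMSO at the top dose. Prepare 10 mg/mL (33 mM) in DMSO, warming gently. For 350 µM, use 10.5 µL per mL of final medium, freshly mixed and free of crystals, with about 1.1% DMSO in controls.

In the second session, record both colors together. Measure the proportion of nuclei migrating, their front-edge speed and greatest length across full movies, as pauses at septa are normal. If they arrest, look for recovery after washout, since high doses might be toxic.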